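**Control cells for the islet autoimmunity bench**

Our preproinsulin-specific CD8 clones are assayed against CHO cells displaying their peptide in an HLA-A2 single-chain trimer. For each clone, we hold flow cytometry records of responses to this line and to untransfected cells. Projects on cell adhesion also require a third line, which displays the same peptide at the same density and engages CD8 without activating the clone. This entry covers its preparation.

Activation signals arise when TCRs engage peptide–HLA, and very little engagement is needed. A partly impaired ligand therefore often still stimulates.

1. Introduce V152E, numbered from the mature heavy chain, into the preproinsulin trimer. This change can abolish recognition where other helix substitutions fail. Do not default to the published hotspot mutation K66A, which can leave residual activation and reduce surface expression even with a tethered peptide.
2. Transfect transiently and coculture with the clone for about three hours. Keep the cognate peptide, because an irrelevant one cannot reveal lost recognition.
3. Require CD107a, IFN-γ and TNF all to match the untransfected background, since any remaining response means recognition persists.
4. Repeat with stable, high-expressing clones matched to wild type, because low density can mimic silencing.
5. Coexpress a nonstimulatory V152E trimer with a little wild-type agonist. An enhanced response indicates that CD8 function survives.

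Validate every new T cell clone this way. Support for V152E extends to only two specificities in CHO cells, and rests on activation rather than binding.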